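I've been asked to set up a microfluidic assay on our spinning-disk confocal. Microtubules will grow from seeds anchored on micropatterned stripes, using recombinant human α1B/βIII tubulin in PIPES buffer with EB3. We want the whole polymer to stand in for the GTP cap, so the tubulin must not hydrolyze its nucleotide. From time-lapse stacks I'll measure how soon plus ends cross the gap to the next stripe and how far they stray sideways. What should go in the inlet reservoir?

Crossing time depends on speed and straying depends on straightness, so I need tubulin that assembles normally in both respects. That rules out my first thought, αE254Q alone. Although it is the most conservative way to block hydrolysis, it elongates roughly 50% faster than wild type and grows more curved with EB3. It also nucleates almost three times as fast. These are properties of the protein, and it will bring them into my channels. Its even EB3 coat and resistance to catastrophe would make the movies look deceptively good.

Pure αE254N won't do either, since it grows slowly and binds EB3 in segments. One part Q to four parts N, however, gives essentially wild-type speed, nucleation and straightness. The two enter the lattice in about the proportions supplied, so I'll premix them in one tube. I need to pipette carefully, because curved, discontinuous growth returns above 30% Q.

I'll fill the reservoir with 2 µM αE254Q, 8 µM αE254N and 1 mM GTP in our PIPES buffer, plus 40 nM fluorescent EB3.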